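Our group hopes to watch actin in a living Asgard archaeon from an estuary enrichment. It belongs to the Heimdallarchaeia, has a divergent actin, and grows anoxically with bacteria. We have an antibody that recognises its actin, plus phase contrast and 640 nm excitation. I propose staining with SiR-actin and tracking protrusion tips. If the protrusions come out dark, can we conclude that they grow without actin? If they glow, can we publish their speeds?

Neither conclusion would follow from that experiment alone. In another Asgard archaeon, Ca. Lokiarchaeum ossiferum, living cells contain actin yet barely stain with SiR-actin or FastAct_X, while original FastAct labels their bodies and moving protrusions. Its protrusions also lengthen only about half as quickly in FastAct movies as in unstained cells. Your organism need not behave the same way, but if it does, you could overlook actin with one probe and underestimate speed with another.

1. Divide one culture into four portions, for original FastAct, FastAct_X, SiR-actin and solvent alone. Match the solvent concentration throughout.
2. Seal them in oxygen-free chambers with uncoated glass. Poly-L-lysine slows protrusions and migration in L. ossiferum, so leave it out.
3. Incubate and image all four identically. As a starting point, borrow the FastAct conditions for L. ossiferum: a 1:1,000 dilution, at least three hours of incubation, and 50 ms exposures every 10–30 seconds with a 640 nm LED at 25% power.
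4. Check that the solvent-only portion and the bacteria in stained portions are dark. If they glow, don't interpret the archaeal signal as actin.
5. Fix some of the same culture and stain it with your antibody. Accept a live probe only if its pattern agrees. If several pass, take the one that disturbs shape and movement least.
6. If none passes, establish with the antibody that actin is there, then vary probe dose and incubation time.
7. Measure native growth in unstained cells by phase contrast.
8. Should you need fluorescent rates, compare equally incubated probe and solvent-only samples by phase contrast, each with and without excitation. Try lowering the dose if slowing goes with the probe, the exposure if it goes with light, or either if it requires both. Recheck, and accept those rates only once they equal the unstained, unexcited ones.

Base your localisation claim on the probe that agrees with the antibody, and publish the unstained speeds.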